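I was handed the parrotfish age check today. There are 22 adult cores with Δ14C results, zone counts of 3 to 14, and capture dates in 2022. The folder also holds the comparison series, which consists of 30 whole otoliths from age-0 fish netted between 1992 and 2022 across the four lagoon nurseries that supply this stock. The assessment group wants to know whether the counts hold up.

Does the reference record what these fish recorded when young? With a borrowed coral I would have to measure that, since a high line hides underageing however tightly it fits. But these are known-age otoliths from the stock's own nurseries, so I can proceed normally.

I'll regress the juvenile values on mid-formation date, add 95% prediction intervals, and plot the cores at their count-based formation dates. Then I'll compare summed squared residuals for age shifts from −3 to +3 years. A minimum at zero supports the counts, though a near tie could leave one year unresolved.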